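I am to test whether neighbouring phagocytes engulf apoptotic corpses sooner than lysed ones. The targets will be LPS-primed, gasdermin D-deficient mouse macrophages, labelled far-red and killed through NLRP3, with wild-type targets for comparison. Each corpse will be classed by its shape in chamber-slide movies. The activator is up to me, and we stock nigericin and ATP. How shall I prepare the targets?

My categories rest on a visible proxy, which the killing agent might alter separately. When that happens, a process can run without its usual badge. Certain mutant worms show this pattern: their germ cells enter meiosis yet, for unknown reasons, lack a standard meiotic marker.

My badge is shrinkage. Without it, apoptotic corpses would land in the lysed group and blur any difference in engulfment. Nigericin can cause just that disguise in deficient cells, which swell despite active apoptotic caspases, probably from the ionophore's osmotic action.

So I'll use 5 mM ATP, first comparing it with nigericin in our cells because reports conflict. An NLRP3-inhibited control will show which blebbing to disregard. I'll also load a caspase-3/7 substrate and propidium iodide, and take frames every few minutes. Pyroptotic corpses will be substrate-positive as well, so my apoptotic group gets only shrunken cells that light up clearly before their membranes leak.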